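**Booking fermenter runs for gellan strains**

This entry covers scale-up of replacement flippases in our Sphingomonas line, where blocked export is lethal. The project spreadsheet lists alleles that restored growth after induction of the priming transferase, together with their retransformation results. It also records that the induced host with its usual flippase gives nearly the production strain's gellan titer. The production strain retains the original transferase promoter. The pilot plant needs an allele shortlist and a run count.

1. Leave the run count open, because most alleles might fail in production cells. Similar titers with the usual flippase cannot show how much harder a weak replacement must work there.
2. Put every allele at the production strain's flippase locus while expressing an inducible native copy. This cover avoids selecting suppressors.
3. Compare dilution plates with and without inducer, since colony number and size reveal rescue at normal precursor supply.
4. Book only strains that still grow and make gellan after the cover is deleted, as leakage can mimic success.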